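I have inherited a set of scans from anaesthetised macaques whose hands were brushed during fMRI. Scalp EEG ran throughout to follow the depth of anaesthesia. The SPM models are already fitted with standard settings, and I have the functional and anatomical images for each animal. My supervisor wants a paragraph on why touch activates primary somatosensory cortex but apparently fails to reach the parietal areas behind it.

Before I blame the anaesthetic, I need to know whether those areas entered the model. EEG gear, most likely the leads, can dim nearby tissue until SPM treats it as background. One affected monkey would remove it for them all, leaving a blank that resembles silence.

I'll put each animal's mask and the group mask over the anatomy, then search the mean functional images for shadows along the leads. If excluded cortex has signal, I'll lower the masking threshold, add an explicit brain mask, rerun both levels and recheck coverage. Without usable signal, I can only call it unassessable.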